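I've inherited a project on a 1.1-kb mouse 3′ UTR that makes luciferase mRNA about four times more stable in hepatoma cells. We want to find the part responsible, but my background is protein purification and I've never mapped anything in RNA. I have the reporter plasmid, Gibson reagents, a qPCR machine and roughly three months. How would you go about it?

Treat it like mapping a protein domain. Use Gibson to make three truncations from each end, roughly 275 nt apart, cutting between conserved blocks and RNAfold-predicted structures and keeping the vector's polyadenylation signal.

Screen by dual luciferase in triplicate at 24 to 48 hours, alongside full-length and no-insert controls. Allow a month, then another for 50-nt deletions within the implicated region and testing it alone. Even if consecutive truncations fail, cut past the whole structure, since a dispensable hairpin's remnant may disrupt the element. Set boundaries from the shortest reproducibly active construct. If activity fades gradually, several elements probably contribute, so test combinations.

Spend month three confirming half-lives, because luciferase also reflects translation. Add 5 µg/mL actinomycin D, sample at 0, 1, 2, 4 and 8 hours, and run random-primed RT-qPCR normalized to 18S. Switch to Tet-off if decay is too slow. Always DNase-treat and include controls without reverse transcriptase, since leftover plasmid looks like wonderfully stable RNA.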